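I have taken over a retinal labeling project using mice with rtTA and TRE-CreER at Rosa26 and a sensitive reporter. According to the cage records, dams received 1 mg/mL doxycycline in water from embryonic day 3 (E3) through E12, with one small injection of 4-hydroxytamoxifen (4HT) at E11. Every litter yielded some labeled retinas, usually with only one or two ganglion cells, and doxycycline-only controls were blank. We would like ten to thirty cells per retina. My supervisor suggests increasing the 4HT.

I will increase the 4HT in steps and leave the doxycycline schedule alone. Before agreeing, I looked at the start date, because a Tet promoter left idle beyond about E5 can lose inducibility, probably through epigenetic silencing. In that situation there is little CreER to activate, and even large doses achieve almost nothing. Our dams started at E3, inside the E2–E4 window, and labeling appears in every litter. This is the setting in which cell number should respond to dose, so my supervisor's suggestion is right.

I will compare the current dose with two higher ones within our approved range, each given once intraperitoneally at E11. Each dose will go to several dams, and I will keep the doxycycline-only controls. Since those controls are clean, I have no reason to lower the doxycycline concentration.

After counting cells and checking whether their arbors overlap, I will choose the dose that gives the most traceable retinas. Some blanks are normal with sparse labeling, so I will divide the number of retinas we need by the usable fraction when planning collection.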